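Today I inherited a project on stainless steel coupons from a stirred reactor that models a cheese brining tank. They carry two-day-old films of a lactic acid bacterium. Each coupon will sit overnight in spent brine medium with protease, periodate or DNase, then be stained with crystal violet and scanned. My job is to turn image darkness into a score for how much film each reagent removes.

A scanner still measures dye, so my score must allow increases. Protease and periodate can darken established films, perhaps by loosening cells that stay attached. DNase may lighten them despite the brine, since DNA can be the scaffold even at two days. Evidence is sparse, so I must check this strain.

I'll divide treated darkness by that of a fully buffer-matched control, subtracting each one's cell-free coupon first, and record stained area too. Ratios above one need confocal biovolume measurements. Darker coupons without extra biomass would point to altered dye binding.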